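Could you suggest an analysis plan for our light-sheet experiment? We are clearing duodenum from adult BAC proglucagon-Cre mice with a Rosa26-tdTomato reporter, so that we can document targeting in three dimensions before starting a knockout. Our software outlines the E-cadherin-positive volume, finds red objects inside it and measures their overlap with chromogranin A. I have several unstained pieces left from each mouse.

Your E-cadherin mask discards the villus cores, where this driver also labels hormone-negative mesenchymal cells that emerge after birth. They can apparently produce a knockout phenotype, though that evidence is limited to a tumour suppressor.

Segment the lamina propria as a second main compartment. Stain your spare pieces for GLP-1, vimentin and α-smooth muscle actin, since either mesenchymal marker alone may miss some cells. Search many cores for red, elongated, GLP-1-negative cells. Then report specificity as red GLP-1-positive cells divided by all red cells in both volumes.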